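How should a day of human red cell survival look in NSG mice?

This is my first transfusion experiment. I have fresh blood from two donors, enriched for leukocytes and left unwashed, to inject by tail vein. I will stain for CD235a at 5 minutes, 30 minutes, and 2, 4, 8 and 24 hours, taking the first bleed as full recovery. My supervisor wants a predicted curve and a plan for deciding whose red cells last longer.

Draw a curve that starts at 100%, rises above it over 2–4 hours, and falls to very little by 24 hours. Leave out any initial dip. Human cells begin leaving the circulation before 5 minutes, so your first bleed already sits in the trough, and with your product they apparently come back later. Calling that bleed full recovery hides the early loss and can inflate survival as much as about twofold.

I would run the experiment this way.

1. Compare the donors using leukoreduced red cells, because rebound masks clearance. These should simply decline, halving in roughly 4 hours with wide variation. Washing whole blood only weakens the rebound.
2. Give weight-matched mice the same dose, about one billion cells in 200 µl. Clearance seems saturable, so smaller doses vanish disproportionately fast.
3. Add about 20 µl of washed fluorescent mouse red cells, and measure the human-to-tracer ratio before injecting. Verify their fluorescence, since some GFP strains label only nucleated cells.
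4. Fix the first bleed at one time, ideally 2–3 minutes. If you keep a whole blood arm, find its trough in a pilot sampled frequently from 1 minute.
5. Calculate recovery = (human-to-tracer ratio in blood) / (injected ratio). Show it beside the raw and baseline-normalized frequencies.
6. Compare any fitted half-life with the time your points actually cross 50%. Logarithmic fits usually agree better, while linear fits can give about double the value.

If the tracer holds steady, readings over 100% point to returning cells rather than bad sampling. Diamide-damaged red cells make a useful positive control and should clear faster from about 4 hours.

The evidence is thin and the mechanism is inferred. Give your supervisor the direction of the rise, and let your pilot establish its height.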